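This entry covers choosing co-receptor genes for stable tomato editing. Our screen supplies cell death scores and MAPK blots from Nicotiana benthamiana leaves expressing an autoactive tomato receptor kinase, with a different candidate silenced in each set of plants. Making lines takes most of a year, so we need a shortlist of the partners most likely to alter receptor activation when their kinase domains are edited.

1. Measure receptor abundance before ranking anything, using immunoprecipitates from equal total protein collected before collapse. Silencing a partner can deplete a receptor even when disabling that receptor's kinase increases it. Ranking on symptoms alone could therefore waste a year on a partner that only supports accumulation.
2. Mark hits with reduced receptor as unresolved. The precedent, SOBIR1 with BAK1/SERK3, is narrow, so examine every pair.
3. Retest those hits in unsilenced leaves with neutral, wild-type and dominant-negative constructs, which probe function without removing the partner. Begin at OD600 0.5 per construct and 1 for P19, then tune the inoculum to match receptor levels.
4. Stain the purified receptor with Pro-Q Diamond followed by Sypro Ruby. Calculate Pro-Q/Sypro to correct for receptor amount, scaling the neutral control to 100%. Include kinase-dead receptor for background.
5. Shortlist retested candidates whose variants lower both this value and cell death against wild type, since these effects cannot be blamed on receptor shortage.
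6. Confirm with a ligand-triggered response, such as Cf-4 with Avr4 where relevant, because the requirement should extend beyond autoactivity.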